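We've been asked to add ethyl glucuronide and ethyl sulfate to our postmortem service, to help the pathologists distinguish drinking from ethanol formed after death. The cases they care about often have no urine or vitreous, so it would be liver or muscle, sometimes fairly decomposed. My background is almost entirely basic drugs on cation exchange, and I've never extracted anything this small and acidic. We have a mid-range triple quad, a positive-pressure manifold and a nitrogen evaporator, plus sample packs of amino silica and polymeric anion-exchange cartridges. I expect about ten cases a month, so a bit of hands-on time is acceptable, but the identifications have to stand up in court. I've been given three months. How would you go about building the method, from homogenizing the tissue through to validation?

I'd homogenize 0.5 g of tissue in 2 mL of cold methanol with both deuterated standards, centrifuge, evaporate and reconstitute in water. Try weak anion exchange, washing with water and methanol and eluting with 5% ammonium hydroxide in methanol. Check every fraction, since strong exchangers can trap EtS. If EtG breaks through, try amino silica loaded in acetonitrile-rich solvent.

If amino silica extracts are dirty, try eluting EtS with 5% ammonium hydroxide in acetonitrile, washing off interferences with 1% formic acid in methanol, then eluting EtG at 3%, evaporating the eluates separately. This meconium cleanup needs checking in spiked tissue.

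Use polar-compatible C18 with 0.1% formic acid and negative electrospray, monitoring 221/75 and 221/85 for EtG, and 125/97 and 125/80 for EtS. Require matching retention times and ion ratios.

Allow a month each for development, validation to ASB 036, and authentic cases, including decomposed liver and muscle throughout.

Freeze specimens promptly and report cautiously. EtG can degrade or form after death, and EtS is more stable, but negatives cannot exclude drinking.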